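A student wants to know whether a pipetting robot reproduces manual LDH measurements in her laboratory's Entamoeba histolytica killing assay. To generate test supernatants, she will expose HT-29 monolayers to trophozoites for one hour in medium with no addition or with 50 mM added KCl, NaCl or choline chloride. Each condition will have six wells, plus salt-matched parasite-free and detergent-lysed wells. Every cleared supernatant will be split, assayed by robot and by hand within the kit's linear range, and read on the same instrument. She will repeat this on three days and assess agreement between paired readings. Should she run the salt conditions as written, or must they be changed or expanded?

The salts could certainly alter the amount of killing. Adding 50 mM of a monovalent salt raises osmolarity by roughly 100 mOsm, potassium can affect host cell death, and choline is not necessarily inert. Those ambiguities would matter if she were attributing protection to a particular ion. Here, each supernatant is compared with itself, so whatever happened in the well is shared by both readings, and an extra osmotic control would say nothing about the robot.

What matters is whether the methods could appear to agree when they do not. Salt might alter LDH activity, and medium or parasite material might contribute background, but both aliquots carry the same contents into the same chemistry. Saturation could conceal a volume error, yet she is staying within the linear range. A narrow spread of values would also make agreement uninformative. However, parasite-free and detergent-lysed wells supply the low and high ends, with amoeba-exposed wells expected between them, even if the salts have no effect at all.

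Conversely, something other than pipetting could produce disagreement. Cells or debris might partition unevenly, but the supernatants are cleared before splitting. Reader differences are excluded by using one instrument. Detergent could cause bubbles or change dispensing, and the robot might time reagent additions differently from a person. These would be real differences between the procedures on the samples she actually uses, which is what the comparison should expose.

The replication is also adequate. Four conditions with six wells on three days give 72 pairs before controls, enough to see constant or concentration-dependent bias in the paired differences and whether it recurs across days.

She should run the salt conditions as written. I am confident that they need no change or expansion, because splitting each supernatant makes any salt effect common to both methods, and the planned wells cover the range over which agreement matters.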